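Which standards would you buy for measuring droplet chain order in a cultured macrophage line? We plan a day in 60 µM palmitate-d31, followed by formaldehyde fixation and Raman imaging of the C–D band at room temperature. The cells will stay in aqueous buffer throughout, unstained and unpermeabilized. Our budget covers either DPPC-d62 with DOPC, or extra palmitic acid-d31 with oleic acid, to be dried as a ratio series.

Best answer: People will warn you about extracting droplet lipid during preparation, but your protocol has no solvent or detergent step to do that.

I would think more about using a dried film as a proxy for the inside of an organelle. Where a spectrum reports molecular organization, a proxy is useful only if it organizes itself comparably. A series can change convincingly from one ratio to the next and still resemble the specimen nowhere.

This happens with fixed HeLa cells. Their palmitate-loaded droplets give a narrow, low-wavenumber band that palmitic acid-d31/oleic acid films fail to match, with incomplete mixing the probable explanation. If your macrophages make similarly ordered droplets, those films would give unreliable scores, and the liquid ones would understate the order. For a different cell type, that remains a suspicion to test.

I'd buy DPPC-d62 and DOPC. In HeLa cells, their mixtures account for nearly the full range of spectra, and palmitate-loaded droplets look like almost pure DPPC-d62. Make DOPC/DPPC-d62 ratios of 0 to 8 in half steps in chloroform, spot them on calcium fluoride, and check uniformity at about ten positions each. Then fit a pilot batch of macrophages fed palmitate with and without arachidonate. If the calibration transfers, both should leave residuals within your replicate variation. Look hardest at ratio 0, and treat any droplet peaking below pure DPPC-d62 as beyond the calibrated range.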